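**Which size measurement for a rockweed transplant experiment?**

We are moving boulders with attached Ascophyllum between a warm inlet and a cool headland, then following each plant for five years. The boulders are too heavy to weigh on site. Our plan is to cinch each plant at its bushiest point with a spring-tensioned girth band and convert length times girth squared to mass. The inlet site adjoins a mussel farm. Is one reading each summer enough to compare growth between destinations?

**Best answer:** Annual visits are reasonable, but move the band down to 2–3 cm above the holdfast.

Mussel spat can settle among the shoots and tie them together with byssus. Your band will then enclose shells as well as seaweed, however steady its tension. Because you square the reading, a tenth more girth gives about a fifth more mass. If settlement is heavier beside the farm, that will look like faster growth in warm water. Combing out the mussels snaps shoots, so you would instead be pruning one treatment more than the other.

At each visit, record length to the longest tip (L), the circumference of all shoots at that low position (c), and fouling. Leave tangles alone. Use the same band on about 200 spare plants, then cut, clean and weigh them. Fit ln(mass) = a + b ln(L × c), testing whether the sites share a slope.

Predictions will be noisier, so compare groups of plants. The concern about mussels comes from limited field experience. You can gauge it by banding fouled spares before and after cleaning.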